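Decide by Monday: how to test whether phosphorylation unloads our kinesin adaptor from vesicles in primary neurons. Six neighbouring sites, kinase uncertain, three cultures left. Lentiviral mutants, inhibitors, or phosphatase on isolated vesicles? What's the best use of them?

I'd spend them mainly on lentiviral mutants, the only option that tests those sites without knowing the kinase. Make wild type, 6A, 6D and a smaller alanine mutant covering the two or three best-supported sites. Check expression and receptor binding in a cell line first, because six alanines can weaken binding themselves and look like unloading.

- Use culture one to find near-endogenous expression and measure baseline vesicle association. Transduce around DIV 4 and image about a week later, ideally with endogenous adaptor knocked down and resistant constructs.
- Use culture two for the full comparison, scoring vesicle-to-cytosol intensity blind, with your unloading stimulus if you have one. Alanine mutants that load normally but resist release support the model. A cytosolic 6D alone is weak evidence.
- Use culture three to repeat it. Including every condition in the first culture could give you three biological replicates.

If 6A loads poorly, rely on the smaller mutant. Keep both even if 6A looks normal, since a slightly loosened adaptor might still load, then leave without phosphorylation. Save spare wells to compare vesicle and cytosolic fractions on Phos-tag gels, where the soluble adaptor should be more phosphorylated.

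Kinase inhibitors become worthwhile once you have a shortlist. Phosphatase on isolated vesicles misses the adaptor that has already left, so if virus won't be ready, dephosphorylate the cytosolic pool and test whether it rebinds vesicles better than a mock-treated sample.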